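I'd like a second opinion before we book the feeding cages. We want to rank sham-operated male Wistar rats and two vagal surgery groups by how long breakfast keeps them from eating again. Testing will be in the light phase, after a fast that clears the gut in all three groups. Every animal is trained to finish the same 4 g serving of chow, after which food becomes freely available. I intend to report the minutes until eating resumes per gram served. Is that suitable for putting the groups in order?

Yes, it is. Your measure is the satiety ratio, and it runs into trouble when animals choose their own meals. In male Wistar rats with free access to chow during the light phase, it mispredicts waits over a wide range of meal sizes. For those records I would calculate gut fullness from the whole sequence of feeding bouts, because that gives better, though still noisy, predictions.

What settles your case is the identical serving on an empty gut. No animal brings earlier food to the test, and all the waits are divided by four. The ratio therefore orders your groups exactly as the waits themselves do, whatever relation holds between meal size and waiting time. A fullness calculation would only assign the same 4 g to every rat at the end of breakfast.

Time each wait from the end of the serving to the start of the next meal, divide by 4 g, and summarize the values for each surgical group. Book the cages and use those minutes per gram for your ranking.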